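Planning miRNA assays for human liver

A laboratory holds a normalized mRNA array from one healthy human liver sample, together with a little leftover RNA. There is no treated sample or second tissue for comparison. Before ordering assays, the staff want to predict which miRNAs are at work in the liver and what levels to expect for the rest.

Each array signal reflects a balance of transcription and decay. An abundant miRNA speeds the decay of many transcripts, lowering its targets as a group. A scarce one has little effect, and a still scarcer one presumably changes little more. Accordingly, miRNAs with raised targets are not detectably less abundant than those with unshifted targets, and a ranking from most to least abundant would mislead. Raised sets tend to have long, GC-poor 3′UTRs, so gene properties may contribute to their position.

1. Retain genes called present or, without calls, those above the median signal.
2. Assign targets from conserved seed predictions, such as TargetScan. This choice strongly affects how many active miRNAs are recovered.
3. Merge miRNAs by seed family, retaining families with more than 50 expressed targets.
4. Pool all expressed predicted targets as the background.
5. Apply one-sided Wilcoxon rank sum and Welch tests for lowered log expression.
6. Compute each family's ranked ratio, the number of targets below the background median divided by the number above.
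7. List families with p < 0.1 for each test, and a similar number with the highest ratios. Shortlist those on at least two lists.
8. Record both raised and unshifted families as showing no detected repression. Expect similar abundance, although small differences are possible.

Check the shortlist using random target sets and an independent liver profile. Compare 3′UTR length and GC content among lowered, unshifted and raised sets. When assaying miRNAs, compare each shifted group separately with the unshifted group, because the lowered group alone can produce an overall correlation. To demonstrate relief from repression, inhibit the miRNA and look for selective loss of its signature relative to controls.

The screen is permissive and only modestly accurate. It misses some abundant miRNAs, flags some scarce ones, cannot distinguish family members and overlooks purely translational repression.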